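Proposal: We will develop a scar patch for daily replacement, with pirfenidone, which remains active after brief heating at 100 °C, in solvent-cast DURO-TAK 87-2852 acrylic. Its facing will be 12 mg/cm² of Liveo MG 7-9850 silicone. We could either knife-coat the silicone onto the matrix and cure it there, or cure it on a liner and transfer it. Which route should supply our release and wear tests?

Review: Most readers will worry about heating the drug, but its stated tolerance covers the cure. I am more interested in daily replacement, which pulls on every internal join. Layers that cling well enough during manufacture can part during handling and turn up somewhere misleading. Immune cells lining the cavities of the embryonic mouse brain do this during preparation and staining, so that attached cells appear to have been floating.

Here the movable layer is the silicone. Transferred after curing, it grips this acrylic poorly, probably because it can no longer wet the surface as a liquid would. It can be left on the wearer, making a sound formulation look unusable.

Please commit to the first route, curing directly on the matrix. Specify a uniform film with residual solvent below 1%, as the cure depends on both. Your 12 mg/cm² is close to the unreliable region at 10 and below, so I would use 15–20, which should barely affect pirfenidone release. Cure for 10 minutes at 100 °C, and add a press-and-peel check for silicone transfer before wear testing.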